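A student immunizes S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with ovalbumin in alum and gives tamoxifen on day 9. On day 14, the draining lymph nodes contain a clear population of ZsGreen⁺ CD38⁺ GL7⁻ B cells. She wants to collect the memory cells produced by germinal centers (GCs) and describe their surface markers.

GC-derived memory cells have divided many times, whereas memory cells formed directly from activated B cells have usually divided little.

**1. Does green fluorescence establish GC origin?**

No. S1pr2-CreERT2 also labels activated cells that bypass GCs, so about half of her population may be GC-independent. These cells arise throughout the response, and later tamoxifen gives a similar mixture. An IgM⁻ IgD⁻ gate would lose roughly half of the real GC progeny, while antigen bait can enrich the contaminants.

**2. How should she separate the two kinds?**

She should breed in Vav-tTA and Col1a1-tetO-H2B-mCherry, keeping ZsGreen because tdTomato overlaps with mCherry. Once doxycycline stops mCherry synthesis, every division halves the signal.

On day 6, she injects 2 mg doxycycline intraperitoneally, then provides 1 g/L in water with 5% sucrose for six days. She gavages tamoxifen on day 9 and harvests between days 12 and 19.

She stains for B220, CD38, GL7, CD95, IgD, and IgM, placing viability dye, CD4, CD8, NK1.1, and F4/80 in a near-infrared dump channel. She gates live, dump-negative singlets, followed by B220⁺, CD38⁺ GL7⁻, and ZsGreen⁺ cells. Each mouse's follicular cells define high mCherry, and its CD38⁻ GL7⁺ CD95⁺ GC cells define low, meaning at least four divisions. She collects low cells as GC-derived and high cells as GC-independent, without isotype or antigen gates.

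**3. How far can she trust the separation?**

Results differ between laboratories, so she must check her own. Nearly all GC cells should be low, high memory cells should be almost entirely unswitched, and low memory cells should have more mutations, CD80, and PD-L2. Because some cells divide extensively outside GCs, especially in strong extrafollicular responses, she should call the low fraction "predominantly GC-derived."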